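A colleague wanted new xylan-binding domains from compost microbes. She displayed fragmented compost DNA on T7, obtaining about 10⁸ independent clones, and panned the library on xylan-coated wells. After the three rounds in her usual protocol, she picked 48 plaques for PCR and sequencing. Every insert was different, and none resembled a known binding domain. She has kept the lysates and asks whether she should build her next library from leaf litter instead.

She should continue panning her third-round lysate, because these plaques would look the same whether or not the library held rare binders.

On glycan-coated wells, net enrichment can be only 10- to 15-fold per round, even with several displayed copies per phage. Three rounds would bring a clone from one in 10⁸ to about one in 30,000 at the higher rate. The chance of seeing a clone at fraction f among N plaques is 1−(1−f)^N, which is below 0.2% for her 48. I recommend the following plan.

1. Calculate the rounds as n = log(target odds / starting odds) / log(E), where odds are f/(1−f) and E is enrichment per round, including amplification. Reaching 10% takes six or seven rounds, so plan eight in total.

2. Check E, since the estimate rests on little evidence. Dilute a known binder into insertless phage at several ratios, down to 10⁻⁸, and follow it through the rounds by plaque PCR.

3. Confirm that the original input had ample coverage, such as 3,000 copies per clone. If it was sparse, restart, binding overnight at 4°C in round one. In later rounds, bind for two hours at 37°C.

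4. Wash six times with Tween-containing buffer and three times without. Switch between 3% BSA and 5% skim milk every two rounds to discourage blocker binders.

5. Elute with competing sugar for an hour at 37°C. Titer an aliquot, amplify the remainder, and archive every round.

6. Look for recurring insert sizes and confirm them by sequencing. Titer alone is insufficient.

7. Test purified proteins in a multivalent assay, such as a glycan array. Some enriched clones will not bind, and the eluting sugar does not establish specificity.

She may finish with only a few sequences, mostly from abundant organisms, and further rounds will not save a clone that competitors outpace. Even so, she has no grounds yet to abandon the compost library.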